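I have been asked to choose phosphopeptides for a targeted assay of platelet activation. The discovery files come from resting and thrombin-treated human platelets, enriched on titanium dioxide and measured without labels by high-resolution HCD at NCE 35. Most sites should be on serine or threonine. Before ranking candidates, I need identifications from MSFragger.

At this energy, most phosphates leave during fragmentation, although the precursor mass still counts them. I will therefore remove variable phosphate and search only labile offsets on S, T and Y: 0, 79.96633, 159.93266 and 239.89899. The summed masses cover doubly and triply phosphorylated candidates. Keeping variable phosphate alongside feels safer, but dropping it should yield around 15% more matches. That edge would be a few percent with TMT and about nothing at NCE 25. These margins are not widely tested, so I will compare candidate lists from one run.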